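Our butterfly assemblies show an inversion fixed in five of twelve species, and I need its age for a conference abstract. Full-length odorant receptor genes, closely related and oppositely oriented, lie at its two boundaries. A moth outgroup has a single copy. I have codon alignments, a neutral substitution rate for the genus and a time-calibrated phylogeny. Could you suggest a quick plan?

Map the five carriers onto your phylogeny and report the span from their common ancestor back to their split from the closest noncarriers, noting that ancestral polymorphism could extend it. Inversions can split older tandem pairs, and a single moth copy does not exclude that, so receptor divergence could greatly overstate the age.

Calculate T = K/(2r) from corrected synonymous divergence K and your per-lineage rate r, but call it an approximate maximum, barring later gene conversion. Adopt it only if it fits the span and breakpoint alignments indicate staggered breaks, which copy arbitrary stretches including intergenic DNA.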